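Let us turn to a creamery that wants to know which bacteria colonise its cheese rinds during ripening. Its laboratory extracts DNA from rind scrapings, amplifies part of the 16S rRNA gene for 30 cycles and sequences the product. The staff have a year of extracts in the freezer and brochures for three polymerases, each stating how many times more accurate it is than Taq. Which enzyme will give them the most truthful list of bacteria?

The brochures cannot tell you. Fidelity describes miscopied bases, and denoising removes most of those. Mixed templates also produce chimeras, when an unfinished strand primes on a relative's gene, and software misses many of these. A more accurate enzyme can make several times as many. So amplify a mock community of known sequences with each candidate, and compute every possible two-parent chimera. Count the percentage of reads at least three bases closer to a chimera than to any reference. Favour the enzyme with the lowest percentage, provided its yield and denoised error rate are acceptable.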